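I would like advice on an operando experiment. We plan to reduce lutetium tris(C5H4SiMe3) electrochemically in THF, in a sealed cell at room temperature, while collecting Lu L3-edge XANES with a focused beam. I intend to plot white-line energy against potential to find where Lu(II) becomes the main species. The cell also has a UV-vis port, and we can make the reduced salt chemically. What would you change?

Lutetium(III) already has a full 4f shell, so your electron enters 5d. Expect a drop of only about 2 eV, which could pass for poor conversion beside the usual 7–8 eV.

Follow the second-derivative minimum 2–3 eV below the Lu(III) white line as well. Reduction erases it, which would make sense if 5d occupation pushed a 2p→5d transition under the peak. Establish the pattern with precursor, chemically reduced salt and a 1:1 mixture, under vacuum at 8–100 K in an unfocused beam. Keep the foil, grid and smoothing the same for the cell data.

Your liquid cell lacks that protection, and a focused beam at room temperature oxidizes the Sm(II) analogue within seconds. Defocus, and compare UV-vis before and after each scan. If the bands fade, switch to frozen aliquots. Afterwards, aerate a measured portion and check that the peak returns upward.

Residual Lu(III) can go unseen, so report "mostly Lu(II)" at the potentials where the minimum has gone and the optical and air checks agree.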